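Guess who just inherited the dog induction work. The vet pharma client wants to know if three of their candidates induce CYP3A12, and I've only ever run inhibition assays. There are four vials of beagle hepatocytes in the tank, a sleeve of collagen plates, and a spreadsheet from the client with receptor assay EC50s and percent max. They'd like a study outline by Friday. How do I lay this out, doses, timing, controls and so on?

I'd propose a 48-hour induction study with CYP3A12 mRNA as the main endpoint. First confirm that the vials are plateable and how many donors they represent. Use one for a pilot checking attachment and rifampicin response, leaving three for the study, ideally from separate dogs.

Seed collagen plates at the supplier's density, using 96 wells if cells are tight. Overlay with 0.25 mg/mL Matrigel after four to six hours, allow a day's recovery, then dose in serum-free medium, renewing daily.

Test seven half-log concentrations in triplicate, typically 0.03 to 30 µM, adjusted to bracket each receptor EC50 and exceed expected exposure. Don't rank or drop candidates on percent max, since a strong receptor agonist can induce weakly in hepatocytes, possibly because they metabolise it. If that happens, measure its loss from the medium. Ask the client for plasma Cmax, protein binding, solubility and whether their receptor was canine, since human PXR predicts dog responses poorly. Include six 0.1% DMSO wells and triplicate 10 µM rifampicin per plate, plus parallel viability wells.

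Normalise to two reference genes. If they want activity too, dose for 72 hours, wash, and measure testosterone 6β-hydroxylation before lysis, remembering that inhibition can mask induction.

Agree the criteria upfront. Borrowing from human practice, call a concentration-dependent rise of at least twofold positive, and follow up smaller rises exceeding 20% of the rifampicin response. Promise EC50 and Emax only where curves plateau, allow four to six weeks, and label it a screen if you have only one donor.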